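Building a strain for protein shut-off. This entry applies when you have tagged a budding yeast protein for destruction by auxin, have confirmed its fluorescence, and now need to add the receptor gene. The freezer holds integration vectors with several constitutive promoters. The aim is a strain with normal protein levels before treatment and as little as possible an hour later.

1. Put OsTIR1(F74G) under ADH1, because moderate expression is sufficient. The stronger TDH3 (GPD) promoter can increase untreated degradation and leave more protein after treatment.
2. Compare untreated cells with a tagged, receptor-free strain, because normalising to time zero hides earlier loss.
3. Add 0.5 µM adamantyl-auxin and sample early, because fairly abundant proteins can drop about 90% within 30 minutes and over 95% within 60.
4. If depletion stalls, compare ADH1 with weaker RNR1 before adding receptor. Few targets have been tested, so let your own time course decide.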